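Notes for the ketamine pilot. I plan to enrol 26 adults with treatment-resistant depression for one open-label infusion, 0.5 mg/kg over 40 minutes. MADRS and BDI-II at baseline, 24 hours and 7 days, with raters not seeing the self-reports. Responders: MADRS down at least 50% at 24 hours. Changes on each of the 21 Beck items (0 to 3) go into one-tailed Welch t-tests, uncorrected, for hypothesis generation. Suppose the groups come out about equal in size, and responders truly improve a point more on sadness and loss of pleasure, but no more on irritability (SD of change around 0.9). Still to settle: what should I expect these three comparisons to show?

With 13 per group and an SD of 0.9, the standard error of each difference is about 0.35. A true one-point difference therefore gives a t of around 2.8, against a one-tailed 5% critical value of about 1.71. That is roughly 85% power per item.

The scores are discrete and may be skewed, so could non-normality manufacture a difference? That would be a worry with very unequal groups, extreme outliers or an item on which almost nobody changed. Here, changes are bounded between −3 and +3, an SD of 0.9 means they spread over several values, and similar skew in equal groups largely cancels in the difference of means. The false-positive rate should stay near 5%, so Welch's test will do.

I should expect significantly greater improvement in responders on sadness and on loss of pleasure, typically with p around 0.005, and both reaching significance in roughly three pilots out of four. Irritability should show a difference near zero and be non-significant about 19 times in 20.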